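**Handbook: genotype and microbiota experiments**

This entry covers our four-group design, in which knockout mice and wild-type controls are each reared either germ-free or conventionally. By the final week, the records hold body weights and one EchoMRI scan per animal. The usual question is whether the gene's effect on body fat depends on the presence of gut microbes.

1. Make depot weights the endpoint. Scans misread varying amounts of the oversized germ-free caecum as fat, which could distort the interaction.
2. Skip body-weight corrections and caecum-free rescans. The former leave fat readings wrong, and the latter can elevate conventional ones.
3. Remove each caecum before handover, since its size reveals colonisation status.
4. Have a blinded colleague weigh interscapular brown, inguinal and visceral fat, so expectations cannot guide the cuts.
5. Model each depot on genotype, colonisation and their interaction.
6. Chart scans against depots by group, because the supporting evidence is slim.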